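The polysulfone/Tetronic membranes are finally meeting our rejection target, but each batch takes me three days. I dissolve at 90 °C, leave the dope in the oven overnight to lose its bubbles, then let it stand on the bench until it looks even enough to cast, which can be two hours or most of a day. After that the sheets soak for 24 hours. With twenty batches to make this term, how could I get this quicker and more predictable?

My best bet is that the variable wait comes from cooling. Polysulfone/Tetronic dopes can separate when hot and remix slowly as they cool. Check whether a sample clouds on heating and clears on cooling. If so, dissolve below its clouding temperature, trying 50 to 60 °C first.

Either way, replace the oven and bench stages with 10 to 15 minutes of centrifuging at about 2,000 g in sealed, solvent-compatible tubes, then an hour in a 25 °C water bath. Without a centrifuge, stand sealed bottles at 25 °C overnight.

Keep the soak, since it needs no labour, and prepare four or five dopes together. Compare flux and rejection on one batch before switching, because the thermal history may contribute to your current performance.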